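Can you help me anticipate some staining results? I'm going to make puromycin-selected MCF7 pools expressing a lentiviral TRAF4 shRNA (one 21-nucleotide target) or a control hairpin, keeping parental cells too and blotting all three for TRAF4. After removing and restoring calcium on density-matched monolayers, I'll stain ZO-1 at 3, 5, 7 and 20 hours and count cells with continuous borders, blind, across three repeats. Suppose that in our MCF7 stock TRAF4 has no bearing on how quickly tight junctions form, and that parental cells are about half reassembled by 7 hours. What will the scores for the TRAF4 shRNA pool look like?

If TRAF4 doesn't influence reassembly in this stock, then removing it cannot itself shift the curve, however convincing the blot. So I need to ask whether anything else about the knockdown pool would.

The hairpin is my first thought. Its seed sequence could partly repress other transcripts, and neither a control hairpin with a different seed nor a TRAF4 blot would reveal that. Pooling wouldn't average it away, because every cell carries the same sequence. Some off-target repression is likely, but it is usually modest. To change these scores, it would have to hit something that limits junction assembly, such as E-cadherin, a polarity protein or an actomyosin regulator, hard enough to delay or advance closure by an hour or more. That can happen, but nothing here points to it, and I'd consider it the less likely outcome for any one hairpin. It would matter for interpreting an unexpected difference, without giving me grounds to predict one.

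I also wonder about transduction and puromycin selection changing the cells or their growth. The control pool goes through the same treatment, pools dilute the quirks of individual integration sites, and matching density removes the main route by which growth would affect ZO-1 scores. Any remaining effect should be small and largely shared between the pools.

I therefore expect the TRAF4 shRNA pool to track the control hairpin and parental cells, despite its weaker TRAF4 band. As rough estimates, few cells will have continuous borders at 3 hours, perhaps a quarter to a third at 5 hours, about half at 7 hours, and most by 20 hours, with no consistent gap between the lines. If a reproducible gap did appear, I'd suspect the hairpin and test a second sequence and an shRNA-resistant TRAF4 rescue.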